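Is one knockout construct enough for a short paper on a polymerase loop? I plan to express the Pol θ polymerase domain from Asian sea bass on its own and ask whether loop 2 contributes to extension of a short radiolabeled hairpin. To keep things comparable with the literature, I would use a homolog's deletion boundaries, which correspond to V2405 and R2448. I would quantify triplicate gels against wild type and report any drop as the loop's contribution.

It is enough to replicate earlier work, but it cannot measure the loop's contribution. Your last deleted residue is a hinge arginine next to the primer, and removing it causes a severe drop although this reaction does not need the loop body. Triplicates would simply reproduce that confusion.

Whenever literature boundaries remove a contact or conserved edge residue, include an interior deletion and a single-residue add-back. Yours are ΔP2402–P2441 and ΔV2405–M2447, both roughly as active as wild type. Run enzyme titrations of all four proteins, and report the rescued drop as a boundary effect.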